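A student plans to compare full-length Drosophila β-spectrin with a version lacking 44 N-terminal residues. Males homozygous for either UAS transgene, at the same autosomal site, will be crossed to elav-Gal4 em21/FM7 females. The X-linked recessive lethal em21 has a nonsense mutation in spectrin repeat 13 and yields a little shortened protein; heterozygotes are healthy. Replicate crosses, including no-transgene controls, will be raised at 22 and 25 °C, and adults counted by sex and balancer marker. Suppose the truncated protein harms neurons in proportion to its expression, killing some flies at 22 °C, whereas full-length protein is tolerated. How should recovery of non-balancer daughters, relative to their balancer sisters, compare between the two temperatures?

With the truncated transgene, the ratio of non-balancer to balancer daughters should be below one at 22 °C and lower still at 25 °C, possibly approaching zero. Full-length and no-transgene crosses should stay near 1:1 at both temperatures.

Every daughter in a transgene cross inherits one UAS copy, but only non-balancer daughters inherit elav-Gal4 and express it in neurons. Their FM7 sisters provide the internal reference. Gal4-driven expression generally rises with temperature, so 25 °C should produce more truncated protein and kill more flies.

Could the em21 fragment be responsible for the toxicity? It would need to have a strong effect specifically with the truncated protein, yet it is scarce, and these daughters also have a normal allele from their fathers. The same fragment is present in healthy heterozygotes and in the daughters that tolerate full-length protein. It is therefore an unlikely contributor and gives no reason to expect a different temperature trend. Fewer non-balancer daughters at 25 °C would reflect dose-dependent toxicity of the truncated spectrin.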